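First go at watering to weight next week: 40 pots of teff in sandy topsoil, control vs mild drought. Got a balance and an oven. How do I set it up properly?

Find how much water your soil holds, then give each pot a target weight.

- Dry three soil samples at 105°C for 24 to 48 hours to get moisture content. Fill weighed pots equally and calculate their dry soil weight.
- Saturate three spare pots, cover, drain for 24 to 48 hours and weigh. Subtract pot and dry soil to get water held.
- Set targets as pot plus dry soil plus 80% of that water for controls, or about 55% for mild drought.
- Keep everything at control level until the teff is established, about three weeks, thin evenly, then let drought pots dry to target.
- Weigh and top up at the same time daily, twice in hot weather, keeping positions randomised.

Put mesh over drainage holes before taring, since lost sand looks like lost water.

Report any stunting as a response to soil drying, since even sandy soil can harden and impede roots as it dries, so water shortage may not be the only cause.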